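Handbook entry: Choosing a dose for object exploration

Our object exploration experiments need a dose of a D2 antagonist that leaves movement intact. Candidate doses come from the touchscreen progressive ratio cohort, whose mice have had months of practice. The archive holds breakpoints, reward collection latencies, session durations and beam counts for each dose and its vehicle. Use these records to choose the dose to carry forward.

Choose the dose from beam-break rates as well as task performance.

1. Divide each beam's count by session minutes, because mice quit at different times.
2. Compare front and rear rates separately with each mouse's vehicle rates, even where breakpoint and latency hold. Practised, cued actions can survive blockade that reduces spontaneous movement.
3. Reject doses that lower activity, because exploring objects depends on spontaneous movement.
4. Confirm your choice in the exploration arena at the intended injection delay, because evidence for this difference in sensitivity is limited.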